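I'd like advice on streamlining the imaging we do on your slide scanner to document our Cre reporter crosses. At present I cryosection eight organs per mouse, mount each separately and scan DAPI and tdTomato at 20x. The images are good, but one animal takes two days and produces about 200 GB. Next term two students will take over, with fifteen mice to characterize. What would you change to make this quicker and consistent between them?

I would embed several organs per block and scan at 10x, keeping 20x for selected regions. Eight organs can usually fit in two or three blocks, and halving the magnification cuts the pixel count about fourfold. If you currently collect z-stacks, switch to a single plane with a focus map. Scanning one section per block and freezing the spares should bring you down to tens of gigabytes or less per mouse.

Group organs that cut similarly, such as liver, kidney and spleen in one block and heart and skeletal muscle in another, using a fixed, asymmetric layout so that each is identifiable. Keep brain separate. Fat needs a much colder cryostat and is often easier as a whole mount.

A fixed organ list can miss small labeled structures, so spend a few minutes surveying each dissection under a fluorescence stereomicroscope and embed anything unexpected. Choose a brain level that includes the ventricles and choroid plexus, where Ucp1-CreERT2, for example, can label a few cells.

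Give both students one written protocol. Perfuse, postfix in 4% paraformaldehyde for about four hours at 4°C, sink in 30% sucrose and embed in OCT. Cut at 10 to 14 µm around minus 20°C onto charged slides, and use mountant containing DAPI. Native tdTomato needs no antibody, but it must be fixed before sectioning or it leaches out.

Save a scanner profile with fixed exposures for each block type, set using a bright positive and a Cre-negative reporter mouse. Include that negative in each batch to reveal autofluorescence and reporter leak. Process three to five mice at a time, scan overnight and save with lossless compression under a common naming scheme.

Before term starts, rescan a few existing slides at 10x to check that sparse cells remain visible, and stay at 20x for any organ where they don't. Then have both students process and independently score the same pilot mouse, using a shared QuPath project and example images for absent, sparse, patchy and widespread labeling. Split the remaining mice so that each student handles every genotype.

Finally, check that automatic tissue detection uses DAPI or the overview image, since detecting on tdTomato will skip the negative organs you need to document.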